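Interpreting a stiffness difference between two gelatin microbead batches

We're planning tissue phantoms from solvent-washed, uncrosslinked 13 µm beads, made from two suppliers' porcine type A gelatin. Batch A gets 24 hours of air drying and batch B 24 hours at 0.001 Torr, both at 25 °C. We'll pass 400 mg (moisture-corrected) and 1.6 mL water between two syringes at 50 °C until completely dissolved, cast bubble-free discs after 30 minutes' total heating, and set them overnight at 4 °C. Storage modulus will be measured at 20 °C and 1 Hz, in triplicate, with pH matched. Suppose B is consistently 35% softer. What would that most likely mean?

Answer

Your batches differ in both supplier and drying method, so the question is which of those could still matter once the beads have been melted. Bead porosity, surface skin and any helices formed during drying all disappear in water at 50 °C. What reaches the disc is essentially the chains themselves, at whatever concentration you weighed out.

Residual water is an obvious candidate, but you've corrected for it, making both gels 20% by weight. An imperfect correction would probably leave more gelatin in the vacuum-dried sample and make B stiffer. Hydrolysis during preparation is also a poor fit, since 30 minutes at 50 °C is mild and both batches get the same heating at matched pH.

The vacuum deserves more thought. Severe dehydration can form covalent links between gelatin chains, and 13 µm beads lose water quickly. Crosslinked beads would swell without melting, withholding protein from the surrounding network and possibly softening it. However, substantial dehydrothermal crosslinking normally takes temperatures above 100 °C, and one day at 25 °C should do far less. Its main symptom would also be insoluble material, whereas you're casting only after complete dissolution. I can't exclude a few links, but they're an unlikely source of a 35% drop.

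That leaves the starting gelatin. Porcine type A specifies the animal and the acid pretreatment, but it doesn't fix Bloom strength or chain length. Material with more short fragments forms fewer load-bearing triple-helical junctions, and ordinary commercial grades differ enough to produce your gap. Even equal Bloom ratings needn't give equal moduli here, because Bloom is measured at 6.67% and 10 °C, while your discs are more concentrated and closer to melting.

I'd be fairly confident in reading the result as supplier B's lot being a weaker-gelling gelatin, most likely through its molecular weight distribution. Run the comparison as planned, and set each batch's phantom concentration from its measured modulus.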